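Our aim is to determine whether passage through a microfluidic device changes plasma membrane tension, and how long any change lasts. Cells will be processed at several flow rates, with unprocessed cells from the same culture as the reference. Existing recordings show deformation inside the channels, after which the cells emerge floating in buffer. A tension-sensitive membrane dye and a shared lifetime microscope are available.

The standard readout, live Flipper-TR imaging, requires floating cells to settle, which can take longer than the response lasts. We will instead set each time point by fixation, since lifetime differences in previously stained cells can persist through it.

**Sampling.** Living cells will receive 1 µM probe for 40 minutes at 37 °C. Aliquots will be fixed before passage, directly at the exit and ten minutes later. Minimizing the exit delay takes priority. All will receive 4% paraformaldehyde for 15 minutes at room temperature, followed by two rinses.

**Measurement.** After a uniform interval, we will image cell equators on poly-L-lysine-coated glass, fit two exponentials and record the lifetime contributing most photons.

**Validity.** Retention is not established across cell types, so we will identically fix cells in full-strength and half-strength phosphate-buffered saline, the latter while swollen. Unless swelling gives the higher reading, no negative finding will be accepted.

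**Reporting.** We will check that recovered cells approach baseline and present only relative shifts among fixed groups, noting that lipid composition also influences lifetime.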